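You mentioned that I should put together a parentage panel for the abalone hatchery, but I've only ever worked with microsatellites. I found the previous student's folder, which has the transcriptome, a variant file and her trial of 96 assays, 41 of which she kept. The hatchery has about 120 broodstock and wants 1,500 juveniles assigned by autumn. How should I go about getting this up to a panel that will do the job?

I'd aim for about 150 to 200 working SNPs, keeping her 41 if they hold up. With only two alleles each, you need many more than you would microsatellites, especially if the broodstock are related.

First look at her cluster plots to learn why 55 were dropped. Abalone are highly polymorphic, so variants under primers cause failures and null alleles, and transcript designs can straddle introns. Align her contigs to the closest abalone genome, then choose single-copy SNPs, one per gene, with good read support and about 50 clean bases either side within one exon. Use contigs that gave her a monomorphic result last, since their other SNPs may rest on the same misleading reads. At her success rate, you need roughly 300 new candidates.

For 1,500 juveniles, I'd use an amplicon sequencing service, booked now because development can take two or three months. Her platform is better if it runs in house and 96 markers prove sufficient.

Test on all broodstock, some duplicates and around 50 offspring, ideally from known crosses. Keep loci with call rates above 95%, minor allele frequencies above 0.2 and clean inheritance. Simulate assignment in CERVUS with 1% error before running the juveniles, and use COLONY if parents are missing. A few microsatellites can settle ambiguous cases.

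Get epipodial clips from every tagged parent into 95% ethanol now, before any die, and ask for the spawning records, which greatly narrow the possible pairs.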